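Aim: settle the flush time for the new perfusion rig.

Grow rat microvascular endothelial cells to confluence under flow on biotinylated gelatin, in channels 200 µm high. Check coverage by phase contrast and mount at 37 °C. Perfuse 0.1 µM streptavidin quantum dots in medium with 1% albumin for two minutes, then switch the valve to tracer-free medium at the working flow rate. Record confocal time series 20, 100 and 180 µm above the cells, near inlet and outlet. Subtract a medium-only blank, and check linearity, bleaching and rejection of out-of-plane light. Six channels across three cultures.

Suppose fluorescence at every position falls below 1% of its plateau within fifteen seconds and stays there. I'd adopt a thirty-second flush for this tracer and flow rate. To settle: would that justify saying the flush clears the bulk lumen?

The feature that deserves a second look is the pairing of streptavidin dots with biotinylated gelatin. Dots that reach the coating through gaps in the monolayer will bind almost irreversibly, and phase contrast cannot exclude small gaps. Some tracer may therefore remain beneath the cells, or inside them after uptake. However, those dots are outside the bulk lumen, and appreciable release back into the flow would appear as a lingering signal at the outlet. Binding is also unlikely to mimic washout, because dots diffuse only a few tens of micrometres in fifteen seconds, as a rough estimate, so the floor could not empty a channel 200 µm high.

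Slow fluid near the walls is another possibility. For laminar flow in a wide channel, your outer planes move at roughly a third of the central speed, so you already sample slower streams. Fluid immediately against the cells will exchange later, but your claim does not extend to that layer. Tubing dead volume is included when timing starts at the valve switch, and the outlet positions capture transit along the channel.

The optics could mislead if bleaching imitated clearance or if bound dots contributed light to the lowest plane. You check both, and stray light from the floor would make clearance look slower anyway. The blank and linearity checks support reading 1% of plateau fluorescence as about 1% of the starting concentration. Albumin should limit sticking to the tubing, and a signal that stays low argues against meaningful leaching.

Yes, I am confident that this result would justify saying the flush clears the bulk lumen to below 1% of plateau, for this tracer, rig and flow rate. You would have measured that directly, and thirty seconds gives at least a twofold margin over the observed clearance time. The risk of meaningful free tracer remaining is low, so go ahead as planned.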